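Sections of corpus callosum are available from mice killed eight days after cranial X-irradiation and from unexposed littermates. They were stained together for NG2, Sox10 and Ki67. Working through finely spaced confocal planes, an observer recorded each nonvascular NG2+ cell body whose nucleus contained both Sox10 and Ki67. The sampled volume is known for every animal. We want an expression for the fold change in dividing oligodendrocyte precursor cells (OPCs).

Most people would begin by dividing the mean irradiated density by the mean control density. We can see whether that works by building the count from its sources.

1. Let P be the density of dividing OPCs, and let M be the density of dividing microglia that satisfy the scoring rule. With pericytes excluded by location, the observed density is D = P + M.

2. Define the contaminating fraction as c = M/D. It follows that P = D × (1 − c).

3. Take the ratio between groups. The OPC fold change is (D_irradiated/D_control) × (1 − c_irradiated)/(1 − c_control).

4. Ask when the last factor matters. If the rule requires only NG2 and Ki67, M can be appreciable, because dividing microglia can carry NG2 labeling and retain their processes in tissue with no lesion. Radiation sharply increases their division, so c can rise with treatment and make the simple ratio too large. One would then add Iba1 and measure c in each group as the Iba1+ share of NG2+/Ki67+ cells.

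5. Apply the rule actually used. Each accepted nucleus also contained Sox10, a transcription factor that marks the oligodendrocyte lineage in brain parenchyma and is absent from microglia. Because Sox10 and Ki67 were scored in the same nucleus, even a microglial cell wrapped in a neighbor's NG2+ processes would be rejected. M is therefore effectively zero in both groups.

6. Substitute c = 0. The last factor becomes one, leaving a fold change of D_irradiated/D_control.

The first instinct is correct for these sections, and no Iba1 correction is needed. Divide each mouse's count by its sampled volume in cubic millimeters, average within groups, and report the ratio with an uncertainty based on variation between mice. This describes OPC proliferation on day eight, without establishing that any new oligodendrocytes formed.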